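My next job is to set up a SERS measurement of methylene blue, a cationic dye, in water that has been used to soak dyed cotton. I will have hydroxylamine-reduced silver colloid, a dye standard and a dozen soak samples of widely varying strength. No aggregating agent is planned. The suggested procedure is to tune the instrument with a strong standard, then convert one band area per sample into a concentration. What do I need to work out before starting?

A colloid SERS signal need not keep growing with concentration. Berberine in water on this colloid peaks near 1 µM and is weaker at 10–100 µM, so one intensity can stand for two concentrations. Whether another cation does this, or does it in soak water, is not established. I can't borrow berberine's optimum, and I can't assume my strongest standard will be brightest.

So I'll scan methylene blue over the full range the samples might cover, both in water and in soak water from undyed cotton. I'll keep the batch and the time since mixing constant, integrate one resolved dye band, and pick my tuning dose from those areas.

Then each sample gets closely spaced dilutions, each added to fresh colloid at the same ratio. A single big step could hide a maximum between two readings. If the signal drops steadily from the outset, I'll calibrate there. If it climbs or stays flat, I'll map the curve first. I will report only values from a range where dilution consistently lowers the signal.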